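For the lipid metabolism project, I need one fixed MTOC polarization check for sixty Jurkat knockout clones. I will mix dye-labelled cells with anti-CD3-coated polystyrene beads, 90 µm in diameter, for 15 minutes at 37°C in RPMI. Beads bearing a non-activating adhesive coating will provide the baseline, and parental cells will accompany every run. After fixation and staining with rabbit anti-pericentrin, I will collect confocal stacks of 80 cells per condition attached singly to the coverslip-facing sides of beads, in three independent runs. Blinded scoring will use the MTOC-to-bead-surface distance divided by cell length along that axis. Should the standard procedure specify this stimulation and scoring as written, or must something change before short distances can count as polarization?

The relevant scales are a cell about 12 µm across and a bead of radius 45 µm. Over a contact 10 µm wide, the bead surface departs from a plane by only about 0.3 µm, so each cell meets an almost flat surface that it cannot engulf. MTOC translocation takes a few minutes, making 15 minutes sufficient. A polarized MTOC should lie within about 2 µm of the surface, against roughly 6 µm on average for random orientation, a difference well above confocal axial resolution of about 1 µm.

Polystyrene has a refractive index near 1.59, so a bead this large would badly distort images collected through it. Here, however, the scored cells lie on the coverslip-facing side, and light reaches them and returns without crossing the bead. Any uniform axial scaling largely cancels because both lengths are measured along the same axis.

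Compression is the next candidate. The bead volume is about 0.4 nanolitres and its excess density about 0.05 g/mL, giving a submerged weight near 0.2 nN. That should deform a cell only modestly, and control beads weigh the same. Activated cells also spread, which shortens raw distances, but dividing by cell length accounts for the flattening. The adhesive baseline then measures whatever proximity arises from attachment alone.

Rabbit anti-pericentrin allows detection distinct from the usual mouse anti-CD3 coating, while the dye supplies the cell outline. With a per-cell standard deviation near 0.2, eighty cells give a standard error around 0.02, against an expected shift of roughly 0.2 to 0.3. Three independent runs with parental cells capture day-to-day variation, and blinded scoring of singly attached cells limits observer bias and competing contacts.

The standard procedure should specify the stimulation and scoring as written. With good confidence, normalized distances shorter than the adhesive-bead baseline can be counted as polarization, and each clone can be judged against the parental cells in its run.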